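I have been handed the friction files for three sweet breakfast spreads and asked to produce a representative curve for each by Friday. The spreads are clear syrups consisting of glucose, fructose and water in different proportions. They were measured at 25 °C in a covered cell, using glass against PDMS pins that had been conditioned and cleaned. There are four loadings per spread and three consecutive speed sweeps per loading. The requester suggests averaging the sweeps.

I first need to decide whether the third sweep sees the same material as the first. With a cheese spread I would doubt it, because sliding can apparently fuse fat droplets into a film that reduces friction by a different amount in each recipe. I would then have to rely on the initial sweep of every loading to describe the intact food.

These spreads, though, are just sugars dissolved in water. They have no droplets to fuse and no fat to deposit, so that concern does not apply. The pins were already conditioned, which leaves me no reason to drop the initial sweep either.

I will average as requested. At each speed I will take the mean of the three sweeps within a loading, then calculate the mean and standard deviation of the four loading means. My replicate count is four, because sweeps on one loading are not independent. After my usual look through the raw traces for instrument faults, I will plot friction coefficient against speed on a logarithmic speed axis and send the three curves.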